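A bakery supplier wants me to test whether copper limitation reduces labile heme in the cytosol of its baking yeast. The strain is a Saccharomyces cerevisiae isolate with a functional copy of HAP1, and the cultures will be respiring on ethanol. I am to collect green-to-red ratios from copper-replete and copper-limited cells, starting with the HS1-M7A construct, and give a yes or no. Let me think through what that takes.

A quick "no effect" could be wrong simply because M7A had no heme to lose. Its well-known 20-60% loading comes from Hap1-defective S288C. Functional Hap1 often leaves it almost empty without heme deficiency, though sometimes near 40%. That is known for exponential growth on synthetic glucose, so I must check this isolate on ethanol.

I will calibrate HS1 alongside M7A. My zero is 14-16 hours of growth in 500 μM succinylacetone. My maximum is washed cells after 30 minutes at 30 °C in 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin. On two different days, I will convert each sensor's copper-replete eGFP/mKATE2 ratio to (R − R_empty)/(R_full − R_empty).

M7A stays if it is beyond replicate noise from both ends. If neither sensor looks loaded, I examine the calibration and total heme. If M7A is at bottom and HS1 is well loaded, I try HS1. A good baseline doesn't prove responsiveness, so I will run the copper comparison with it only after lower succinylacetone doses bring its occupancy down.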